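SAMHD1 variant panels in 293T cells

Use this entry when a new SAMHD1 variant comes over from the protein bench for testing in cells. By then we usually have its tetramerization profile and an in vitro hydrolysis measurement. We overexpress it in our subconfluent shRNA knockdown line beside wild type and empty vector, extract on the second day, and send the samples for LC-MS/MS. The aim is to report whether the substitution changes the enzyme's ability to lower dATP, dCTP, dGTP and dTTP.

Variants that fail at the protein bench can still deplete dNTPs in overexpressing cells if their defect is regulatory. Assuming that they will equal empty vector can therefore overestimate the pool that remains.

1. Log the substitution as catalytic or regulatory, because this sets the expectation. Active-site variants should track vector, the allosteric variant D137A should sit between vector and wild type, and T592 variants should track wild type. Experience elsewhere is mixed and the evidence is slim, so check these positions in a preliminary run.

2. Always include D207N, and blot to show matched expression. This is the most important choice in the design. Never substitute D137A, since a baseline that itself removes dNTPs makes other partly active variants look dead.

3. Report R = (empty vector − variant) / (empty vector − wild type) for each of the four nucleotides. This places the variant on a scale from no depletion, at zero, to full wild-type depletion, at one. Take uncertainty from independent transfections and test against both controls, because differing from wild type does not make a variant null. Do not call R a relative rate, as pools also reflect production and use.

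4. When R is positive, run a plasmid dilution series down toward endogenous expression and repeat the panel in knockout cells. The first asks whether high concentration offsets the defect, and the second asks whether subunits that escaped knockdown assist. Neither explanation has been demonstrated.

5. Accept the panel only when D207N is near zero and single-nucleotide incorporation reproduces the ranking. This guards against a faulty baseline or an artifact of one assay.

6. Assay phenotypes such as LINE-1 restriction in their own right, because a variant can lose one while continuing to hydrolyze dNTPs. Limit the write-up to overexpression in cycling cells, since native expression or nondividing cells may give another answer.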